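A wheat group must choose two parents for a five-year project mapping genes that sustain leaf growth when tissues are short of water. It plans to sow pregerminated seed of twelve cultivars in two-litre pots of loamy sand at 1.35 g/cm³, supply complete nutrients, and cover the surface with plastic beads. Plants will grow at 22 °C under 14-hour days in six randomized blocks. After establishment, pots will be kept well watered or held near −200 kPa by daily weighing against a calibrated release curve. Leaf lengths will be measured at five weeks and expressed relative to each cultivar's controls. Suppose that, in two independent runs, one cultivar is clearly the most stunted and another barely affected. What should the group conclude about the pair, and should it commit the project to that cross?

Two independent runs would make the contrast credible, but its cause depends on what happens between the water added and the growing leaf. Weighing measures the total water in a pot. The beads limit evaporation, and plant mass is probably a modest error, although small errors matter on the dry end of a sandy soil's release curve. More seriously, a small daily addition wets the upper soil and spreads poorly. A pot averaging the target water content may contain both wet and very dry zones.

The share reaching the leaves then depends on rooting and demand. A small or shallow-rooted cultivar might stay well hydrated on each addition, while a vigorous one runs short before the next. Expressing length relative to controls removes inherent size differences but not unequal exposure. The barely affected cultivar may therefore never have had water-deficient tissues, and nothing in the plan measures this.

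Removing water also changes the soil itself. Suction binds the grains and increases resistance to root penetration. A density of 1.35 g/cm³ is unremarkable when wet, but does not ensure that the soil remains soft at −200 kPa. Impeded roots can signal leaves to slow their growth even when the shoot is well hydrated, and cultivars can differ in that response. The wet controls cannot separate these causes, because they are both wetter and softer. Complete nutrients make deficiency a lesser concern, but do not resolve this ambiguity.

The group should conclude only that the pair differs in response to this drying soil, and should not commit yet. There is a substantial risk of mapping sensitivity to soil strength or water capture instead. It should first retest the pair in a medium that stays mechanically weak when dry, such as loose vermiculite, and compare elongation at matched, measured water potentials in the leaf growth zone, committing only if the contrast persists. The ambiguity is almost certain, although the cross may still prove suitable.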